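When a reagent changes two processes that feed one measurement, both changes tend to be booked under the purpose for which it was added.

Valinomycin, for instance, discharges the voltage across a vesicle membrane, and should speed up an enzyme working against that voltage. With one nitric oxide reductase, it also slows the enzyme directly. The effects can cancel, suggesting falsely that the enzyme moves no charge.

Effects can also add. LC-1 is used to measure phosphate transport by the kidney protein NaPi-IIa, but inhibits its relatives as well. In adult human samples, this can double the estimate. Thus the direction of the error depends on what the second process does.

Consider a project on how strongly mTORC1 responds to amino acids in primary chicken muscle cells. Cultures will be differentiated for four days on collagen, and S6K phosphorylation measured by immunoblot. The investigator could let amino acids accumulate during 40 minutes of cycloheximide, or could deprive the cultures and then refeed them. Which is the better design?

The first design assumes that a broad inhibitor alters only one relevant quantity. Yet arresting synthesis also drains away short-lived regulators, and losing an inhibitory one would mimic stimulation. As with LC-1, the effects would add, making muscle seem too sensitive to nutrients. A more selective drug solves the kidney problem, but here every translation blocker shares the fault.

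The particular suspect is NPRL2, a component of GATOR1, which suppresses mTORC1. Tagged and overexpressed in human cells, it has a half-life of about 15 minutes under cycloheximide. That establishes neither its lifetime in chicken muscle nor its share in activation, but it prevents crediting amino acids alone.

Choose refeeding. Begin with 50 minutes of amino acid deprivation and 10 minutes at normal concentrations, against mock-refed controls. If translation has to stop, sample through the first half hour to see whether amino acids and phosphorylation rise before NPRL2 declines.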